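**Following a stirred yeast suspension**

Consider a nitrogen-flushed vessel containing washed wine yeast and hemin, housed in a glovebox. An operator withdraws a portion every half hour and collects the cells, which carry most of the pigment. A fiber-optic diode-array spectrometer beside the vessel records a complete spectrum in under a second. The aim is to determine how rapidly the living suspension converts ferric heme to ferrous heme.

A fast detector cannot undo chemistry that occurs during sample preparation. Conventional 40% pyridine reagent generates additional ferrous signal when it meets yeast, apparently because reductants escape through damaged membranes. Concentrations of 10–20% give much steadier signals, even with hydroxide present.

The operator therefore separates recovery from color development. A pellet of 5–10 OD600 units is washed for 1–2 minutes in 600 µL of 10% pyridine in 0.2 M NaOH and promptly centrifuged. Only then is pyridine increased to 20%: 500 µL of supernatant receives 125 µL of phosphate-buffered saline and 375 µL of 40% pyridine in 0.2 M NaOH. Reagents must be fresh and anoxic, with no ferricyanide.

A sealed 900 µL portion is measured before and after receiving 10 µL of 0.5 M dithionite in 0.5 M NaOH. The ratio of baseline-corrected 557 nm peaks gives the fraction reduced, and its slope over several hours gives activity.

The evidence behind these concentrations is narrow. With an unfamiliar yeast, test 10%, 20% and 40%, keeping the weakest that recovers enough heme without drift.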